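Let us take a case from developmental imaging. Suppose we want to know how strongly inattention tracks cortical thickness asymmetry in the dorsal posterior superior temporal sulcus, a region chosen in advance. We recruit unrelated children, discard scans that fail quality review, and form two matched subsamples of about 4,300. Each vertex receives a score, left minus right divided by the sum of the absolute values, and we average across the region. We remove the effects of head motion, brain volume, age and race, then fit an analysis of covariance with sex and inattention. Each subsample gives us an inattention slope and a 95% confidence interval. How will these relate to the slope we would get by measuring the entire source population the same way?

Let's start with what the score responds to: the distance between reconstructed tissue boundaries on each side. Motion can shift those boundaries, and inattentive children move more. But shared proportional errors cancel in the ratio, and we screen and adjust for motion. Any remaining artefact would also enter the population slope measured the same way. Likewise, our target is children whose scans would pass review.

Could a bounded ratio spoil our intervals? Both thicknesses are roughly 2 to 3 mm, so the denominator stays far from zero and scores sit well inside the bounds. We then average across vertices and fit 4,300 independent children. Only extreme outliers or strongly unequal variance would disturb coverage much, and neither is likely here.

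If there were no association, we would see slopes scattered around zero, with a standardized error of roughly 0.015. Because we chose the region beforehand, we have no selection of lucky peaks to inflate them.

So, with representative recruitment, we expect both estimates to be essentially unbiased, usually within about 0.03 standardized units of the population slope. Each interval will cover that slope in about 95% of repetitions, and both will do so in about 90%.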